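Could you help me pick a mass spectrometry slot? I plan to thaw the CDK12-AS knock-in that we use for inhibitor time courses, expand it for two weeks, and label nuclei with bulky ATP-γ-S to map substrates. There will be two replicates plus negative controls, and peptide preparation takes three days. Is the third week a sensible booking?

Your calendar goes straight from a reagent proven for blocking activity to an expensive measurement of its output. Output can be small even when blockade works well, perhaps because there are few enzyme molecules or few vacant sites for them to modify.

With CDK12 at its native level, your slot could buy a short list lacking even RNA polymerase II, a known substrate. The knock-in alone can simply label too faintly for mapping.

Allow time to express extra tagged CDK12-AS in those cells, confirm the rise by immunoblot, and check by immunoprecipitation that it associates with cyclin K. Then schedule a pilot with that line, the unmodified knock-in and your controls. Treat labeled aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Commit to a date when the added kinase clearly raises the specific signal.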